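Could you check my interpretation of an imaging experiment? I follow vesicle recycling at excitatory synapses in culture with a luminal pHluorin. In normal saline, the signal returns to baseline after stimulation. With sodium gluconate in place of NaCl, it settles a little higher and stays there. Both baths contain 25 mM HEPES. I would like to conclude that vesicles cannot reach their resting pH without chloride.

Such traces can arise because vesicles trap bath buffer during endocytosis. With little chloride, proton pumping apparently stalls early, leaving that buffer to determine the final pH. Equal HEPES in both baths therefore cannot establish your conclusion.

Record in chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Time acidification separately by quenching surface fluorescence at pH 5.25 immediately after stimulation. If less HEPES or methanesulfonate restores full recovery but acidification stays slow, conclude that chloride speeds acidification. The evidence for this is limited, so let these controls decide.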